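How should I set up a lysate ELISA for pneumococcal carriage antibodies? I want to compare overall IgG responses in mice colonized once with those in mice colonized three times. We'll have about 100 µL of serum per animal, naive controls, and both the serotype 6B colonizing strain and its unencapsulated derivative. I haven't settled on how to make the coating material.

People often fear that capsule antibody will dominate, but your unencapsulated derivative lets you assess that directly. The less obvious choice is which physiological state your antigen should represent. An extract is a snapshot of what cells were making at harvest, and it can reveal only the antibodies directed at those things.

Your mice will be sampling communities settled on mucosa. If you default to a mid-log flask, you may miss part of the response, and similar readings won't tell you whether repeated carriage truly adds little or the coating hides a difference.

Make two coatings. On the limited evidence available, biofilm lysate picks up more carriage IgG than broth lysate and can expose differences that broth hides, probably because it is closer to what grows in the nose. This depends on the strain forming good biofilms, so screen yours with crystal violet and borrow a strong former if needed.

Collect the twice-washed layer from an undisturbed 24-hour dish, and harvest broth cells at an optical density of 0.3–0.5. Lyse both at 37°C until clear, in Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS. Measure protein by BCA, coat at 2 µg/mL, and titrate all sera around 1:1,000 against both.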